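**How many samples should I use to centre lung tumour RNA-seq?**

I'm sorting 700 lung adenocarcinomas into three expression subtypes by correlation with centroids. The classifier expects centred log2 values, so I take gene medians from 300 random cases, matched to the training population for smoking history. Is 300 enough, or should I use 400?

**Accepted answer**

Either size leaves sampling noise, which flips tumours sitting between two subtypes. Changing how you build the baseline should help more.

Classify all 700 once. For each gene, find its mean log2 value in each resulting group, then compute baseline = (mean₁ + mean₂ + mean₃) / 3, regardless of group sizes. Centre your original values on that and rerun the classifier.

With breast PAM50, expect repeatability to rise from roughly 95% to 99%. Don't assume identical gains in lung. Run both versions from ten different subsets and count the matching calls.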